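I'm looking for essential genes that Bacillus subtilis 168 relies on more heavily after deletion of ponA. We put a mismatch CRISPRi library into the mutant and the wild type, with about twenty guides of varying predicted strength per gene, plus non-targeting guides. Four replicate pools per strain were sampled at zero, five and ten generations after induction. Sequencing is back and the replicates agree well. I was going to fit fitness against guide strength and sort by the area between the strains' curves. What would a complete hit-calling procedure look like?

**Accepted answer:** For the most sensitive genes, even weak guides cause heavy depletion, so nearly all stronger guides sit at the same floor in both strains. Any extra sensitivity in your mutant is squeezed into the weak end. A one-unit gap over a tenth of the range yields an area of just 0.1. You should therefore also compare fitted fitness at zero strength and merge the two hit lists.

1. **Normalize.** Use ten-generation log2 fold changes relative to non-targeting guides, with strength s scaled from 0 to 1.
2. **Fit.** Use f(s) = B/(1 + exp(−H(s − M))) per gene and strain, where B is the plateau, H the steepness and M the midpoint. Let M go negative and don't pin f(0) to zero, as your weakest guides can still repress. Don't discard flat, depleted genes.
3. **Score twice.** Area is the mean of f_mutant(s) − f_WT(s). The weak-end score is f_mutant(0) − f_WT(0). Substitute the lowest shared strength where coverage stops short of zero. Negative values mean the mutant suffers more.
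4. **Test.** Obtain 95% intervals from posterior draws or a paired bootstrap, including replicate variation. Flag genes when either excludes zero, and apply any false discovery correction across both test sets.
5. **Merge.** Report every gene detected by either score, noting which one and the sign. Never filter weak-end hits by area, since that discards the very genes you are recovering.
6. **Plot.** For each measure, mutant against wild type should mostly follow the diagonal. Assess hits against any global shift, though detrending may erase real effects common to sensitive genes.
7. **Verify.** Require several concordant weak guides above the detection limit. In individual retests alongside a non-targeting control, expect a weak guide to separate the strains and a strong one to impair both.

If all guides saturate in both strains, use your five-generation samples or call the gene unresolved. Evidence on how many real hits this adds is limited, so let your retests settle that.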